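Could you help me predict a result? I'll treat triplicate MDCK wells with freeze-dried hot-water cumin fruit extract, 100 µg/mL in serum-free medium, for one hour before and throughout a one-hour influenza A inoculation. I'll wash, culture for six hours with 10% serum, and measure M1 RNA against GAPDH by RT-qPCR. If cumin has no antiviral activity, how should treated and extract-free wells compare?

The M1 signal at six hours mainly reflects how many cells were infected and how well they made viral RNA in the first cycle. If the extract affects neither, both sets of wells receive the same inoculum and should accumulate the same amount.

Could the extract lower M1 simply by harming the cells? That would need substantial injury from just two hours at 100 µg/mL, a modest dose for a crude aqueous extract of a culinary spice. Hot-water extraction and freeze-drying also leave little of the volatile oil that is most likely to damage membranes, and MDCK monolayers tolerate a short serum-free period well. The extract is then washed away, and any small loss of cells would reduce GAPDH along with M1, largely cancelling in the ratio. Toxicity is therefore unlikely to shift your result.

You should expect essentially the same normalised M1 level in treated and extract-free wells: a ΔΔCt near zero and a fold change near 1, with replicate scatter of roughly half a cycle.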